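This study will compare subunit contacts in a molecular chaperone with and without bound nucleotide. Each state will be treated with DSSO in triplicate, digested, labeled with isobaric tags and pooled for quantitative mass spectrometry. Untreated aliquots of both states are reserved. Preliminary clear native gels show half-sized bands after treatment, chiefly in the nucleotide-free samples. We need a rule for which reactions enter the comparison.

Inclusion will depend on size-exclusion chromatography, because modified complexes can split during electrophoresis despite being whole in solution. Excluding by gel could needlessly remove one condition.

Each reaction and its untreated counterpart will run at similar concentrations in physiological buffer, on one column resolving half, whole and double masses. We will digest well-resolved fractions matching the control peak and exclude only reactions yielding too little. If controls dissociate, another solution measurement at working concentration will decide. Scarce links between halves will not disqualify samples, since small or lysine-free interfaces provide few.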